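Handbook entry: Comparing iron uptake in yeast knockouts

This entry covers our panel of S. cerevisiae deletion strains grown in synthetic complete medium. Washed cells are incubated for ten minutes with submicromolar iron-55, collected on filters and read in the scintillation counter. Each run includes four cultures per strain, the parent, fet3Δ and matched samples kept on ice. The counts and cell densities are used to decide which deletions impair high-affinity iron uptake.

1. Identify what was measured. Total iron by ICP-MS can stay normal in well-fed uptake mutants, and limited evidence suggests that high molybdenum may be their only sign. Such profiles call for selecting on high Mo, low Fe or low Cu. This assay measures newly imported iron over minutes, so normal stores cannot conceal slow transport. Rank on iron uptake as usual, without a Mo measurement.

2. Subtract the counts of the matched ice sample, because some label binds to cells and filters without being imported.

3. Divide by specific activity, incubation time and cell number, so that rates are comparable. Confirm that uptake is linear over the incubation, since a plateau compresses differences.

4. Check that fet3Δ falls well below the parent, which shows that the run resolves high-affinity transport.

5. Select strains whose rates are reproducibly below the parent's, correcting for multiple comparisons to limit chance hits.

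6. Restore the deleted gene and repeat the assay, because a secondary mutation could also explain a low rate.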